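A measurement that responds to a label wherever it sits will overestimate how much reached the intended target. Consider attaching dye to virus-like particles. The preparation also contains vesicles shed by cells, and although these are a minority, they can capture almost all the dye. Bulk fluorescence then suggests excellent labelling of particles that are barely labelled. The risk arises whenever a reagent has an alternative destination.

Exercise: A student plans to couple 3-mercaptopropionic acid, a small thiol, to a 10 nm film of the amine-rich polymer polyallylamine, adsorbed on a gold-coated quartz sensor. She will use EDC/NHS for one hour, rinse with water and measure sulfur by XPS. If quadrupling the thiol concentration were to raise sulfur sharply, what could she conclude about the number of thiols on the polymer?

Solution: Sulfur corresponds to the dye, the polymer to the intended particles, and gold, which binds thiols strongly, to the vesicles. The reading could overstate grafting, so the rise alone establishes no gain on the polymer.

The match is incomplete, because here the competing reaction may also remove the target. With ultrathin chitosan on gold, excess thiol apparently displaces the film, and sulfur jumps as coating is lost. Whether polyallylamine behaves likewise needs testing.

She should run a concentration series with buffer-only and EDC/NHS-only controls, recording dry thickness, Au 4f and high-resolution S 2p. Thinning below the buffer-only film, together with rising gold, would indicate detachment. She should reject such conditions even without a 162 eV gold thiolate peak, since with chitosan that peak lags behind the damage. Films that do show it must also go, with no attempt to salvage a loading by subtraction. For intact films only, she should multiply total sulfur by the 164 eV area fraction and choose the lowest concentration beyond which it stops growing.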